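A cell biologist would naturally assume that an antibody present in both drug and control dishes drops out of the comparison. But antibody against von Willebrand factor holds this secreted protein at its exit sites. Combined with actin disruption, it greatly increases fusion between granules, probably by stalling membrane retrieval, and the drug gets the credit.

A fly anatomist might equally trust a neuron shape that recurs in many brains. If all were labelled with one genetic driver, however, all may share branches shortened by it, possibly through toxicity. In neither case does uniform labelling amount to neutral labelling.

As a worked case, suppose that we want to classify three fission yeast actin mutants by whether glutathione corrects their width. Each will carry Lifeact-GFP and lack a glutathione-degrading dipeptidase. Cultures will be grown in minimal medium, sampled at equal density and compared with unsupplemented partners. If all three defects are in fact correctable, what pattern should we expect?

The classification treats the behaviour of labelled cells as belonging to the mutation alone. Yet a label that contacts active machinery can alter both its resting state and its reaction to treatment.

Like the driver, Lifeact can change shape by itself, and like the antibody, it may change a treatment's apparent effect. Its particular tendency, known from just one mutant, is to partly correct the defect. Some of our strains might therefore seem unresponsive, and we would invent a class of uncorrectable mutations.

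Compare each mutant with and without the reporter before assigning it to that class. Include wild type, grow every strain with and without glutathione, and measure septal width using calcofluor. For each replicate, subtract the narrowing in tagged cells from that in untagged cells, then report this masking estimate with a confidence interval. Keep the dipeptidase deletion, since it can expose action of intact glutathione that breakdown conceals. Wherever Lifeact shifts the baseline or response, classify the untagged strain and examine its actin with phalloidin.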